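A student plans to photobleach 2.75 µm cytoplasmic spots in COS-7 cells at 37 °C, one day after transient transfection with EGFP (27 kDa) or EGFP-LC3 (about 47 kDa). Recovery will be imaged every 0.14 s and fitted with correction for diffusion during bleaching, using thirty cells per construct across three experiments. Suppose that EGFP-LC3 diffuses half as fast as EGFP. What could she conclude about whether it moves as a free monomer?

She could conclude that EGFP-LC3 does not move simply as a free, compact monomer. Diffusion scales roughly with the inverse cube root of mass, so a 47 kDa monomer should move about 83% as fast as EGFP. Half the speed implies roughly eight times EGFP's mass, or about 220 kDa, and modest elongation would not bridge that gap. A larger complex or transient binding to slower structures would explain it.

Might overexpression cause the slowing? Both constructs are transiently expressed with the same tag, and excess LC3 would tend to saturate its partners, increasing the free fraction. Even expression-driven aggregates would be non-monomeric, so her conclusion about the fusion protein stands.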